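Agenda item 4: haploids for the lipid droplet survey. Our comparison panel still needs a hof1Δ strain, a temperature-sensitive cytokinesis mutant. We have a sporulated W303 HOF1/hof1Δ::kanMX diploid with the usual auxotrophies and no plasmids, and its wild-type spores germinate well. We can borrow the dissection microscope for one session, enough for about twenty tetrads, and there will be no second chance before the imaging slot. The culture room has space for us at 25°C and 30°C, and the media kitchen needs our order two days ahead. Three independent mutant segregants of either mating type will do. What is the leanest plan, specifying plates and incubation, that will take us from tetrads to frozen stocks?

The numbers are comfortable. Twenty tetrads carry forty deletion spores and only three are needed, so ordinary dissection losses hardly matter. The real threat is a condition that kills the mutants as a class. Temperature is the obvious one, and nothing is gained by exposing a temperature-sensitive strain to 30°C.

The dissection plate deserves the same scrutiny, because YPD also imposes fast growth. W303 carries a defective SSD1 allele and tolerates wall and septation defects relatively poorly, so rapid division could be hard on a spore lacking Hof1. Good wild-type germination says nothing about that. Synthetic complete medium may be gentler, although I would not stake the entire session on it. Since ten tetrads still supply twenty mutant spores, dividing them between the two media costs almost nothing.

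The markers bring smaller issues. The ade2 mutation produces fluorescent vacuolar pigment when adenine runs short, which routine supplementation handles. G418 works poorly with ammonium sulfate, so the synthetic recipe should use glutamate. The drug belongs only on scoring plates, where resistant segregants can be compared with their sensitive siblings. Clean 2:2 segregation identifies the deletion adequately, and with no plasmid to retain or mating type to choose, further selection is unnecessary. Sick mutants can acquire suppressors, but prompt freezing of separate isolates covers that.

Order adenine-supplemented YPD and glutamate-based synthetic complete (SC), as plates and broth, plus SC-G418 plates, two days ahead. Dissect ten tetrads on each drug-free medium, since poor recovery on YPD is a plausible but unproven risk. Keep everything at 25°C, allowing seven days for small colonies. Score on G418, grow three resistant segregants from different tetrads in their original medium, and freeze in 15% glycerol at −80°C. I am fairly confident this will suffice.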